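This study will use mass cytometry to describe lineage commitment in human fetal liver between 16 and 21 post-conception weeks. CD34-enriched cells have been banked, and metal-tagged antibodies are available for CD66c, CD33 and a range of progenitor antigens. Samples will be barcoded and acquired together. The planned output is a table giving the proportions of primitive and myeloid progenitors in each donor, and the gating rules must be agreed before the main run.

Neither CD66c nor CD33 will define commitment or serve as an initial exclusion gate. Both are broadly expressed on CD34+ cells in this tissue at these ages, regardless of the detection platform. Labeling every positive cell as myeloid could inflate that category and remove stem cells from the primitive count.

Pilot staining. Each lineage antibody will occupy a separate mass channel alongside CD34, CD38, CD45RA, CD90, CD49f and, where available, CD201 and GPI-80. Fc receptors will be blocked. Adult blood mononuclear cells will supply an intensity reference, while metal-minus-one controls on fetal cells will determine thresholds. The dominant fetal peak will not be presumed negative.

Mapping. Counts will be transformed as asinh(x/5), with the cofactor adjusted if background does not form one peak. Equal numbers of live singlets from each sample will enter a common UMAP, and fetal clusters will be checked for contributions from multiple donors. Lineage signals will be overlaid on CD34+CD38−CD45RA− cells, especially those coexpressing stem cell markers. Biaxial plots will confirm overlap within each donor.

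Primary decision. For every proposed exclusion, we will calculate the proportion of phenotypic stem cells removed. CD66c and CD33 will remain descriptive markers, omitted from any depletion, unless that proportion is negligible. Tables will give median intensity beside percent positive.

Acquisition. Input will equal required events/(gate frequency × viability × CD34 purity × recovery), with recovery including instrument losses. The smallest pilot gate will govern, even if it is the double-negative one. Joint frequencies will be counted directly because the two markers may covary.

Limitations. Doubtful staining will prompt checks of titration, channel spillover and a second clone. Existing evidence is qualitative and narrow, so the pilot must supply frequencies for our reagents. Mass cytometry destroys the cells, and any claim about commitment or engraftment will require functional tests on separately sorted aliquots.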